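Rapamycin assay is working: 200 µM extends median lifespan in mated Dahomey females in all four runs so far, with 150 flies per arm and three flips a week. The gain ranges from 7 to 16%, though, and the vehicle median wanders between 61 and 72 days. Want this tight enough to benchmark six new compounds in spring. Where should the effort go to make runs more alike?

I'd put the effort into larval rearing and food, but your assay is already behaving well. With 150 flies per arm, sampling alone can move the gain by a few percentage points, so 7 to 16% is compatible with a constant effect. The wandering baseline is the part you can improve, in this order:

1. Fix larval density. Collect eggs from young parents of a set age and dispense about 300 per bottle, for two generations before the assay.
2. Buy one lot of yeast for the whole campaign, since female lifespan is very sensitive to it. Standardise cooking, add drug below 60°C, match ethanol across arms, and use refrigerated food within two weeks.
3. Standardise mating. Collect over a fixed eclosion window, allow 48 hours with males, and sort under brief CO2.
4. Log shelf temperature and humidity, and rotate trays, because one degree can shift the median by several days.

Check first whether your shortest and longest runs differed in yeast lot or incubator records, as that could reorder the list.

In spring, include vehicle and rapamycin in every run and compare compounds within runs, using a Cox model stratified by run. I'd run three independent cohorts with coded vials and double the shared vehicle arm. To detect gains near 5%, plan on 250 to 300 flies per compound.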